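A hundred nanograms of plasmid, added to a well of primary blood vessel cells, may produce barely any protein. The cells probably treat the DNA as an intruder and suppress its gene, so an innate defence looks like failed delivery.

Drugs meant to freeze ribosomes with their partner proteins attached can also backfire. Prolonged treatment can lower the measured association, probably by provoking a shutdown of translation. Each procedure changes the cells it was supposed merely to prepare.

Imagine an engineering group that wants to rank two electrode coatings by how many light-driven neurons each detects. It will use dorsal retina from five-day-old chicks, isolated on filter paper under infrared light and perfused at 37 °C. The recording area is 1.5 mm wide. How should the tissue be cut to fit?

The retina is only a signal source here, but it is alive and will react to trimming as those cells react to DNA or drugs. Its particular reaction is spreading depression, a wave of depolarisation that can quieten an entire piece after one small injury. A good coating could be rejected for lying under suppressed tissue.

Dissecting experience, though no controlled test, implicates corners. Work in oxygenated, high-magnesium Ringer solution and cut a rounded piece 2–3 mm across from an area that never folded, even if this leaves some electrodes bare, and compare the coatings by neurons per covered electrode. Remove every corner before transfer, and keep the outline smooth when trimming away forceps damage in the chamber.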